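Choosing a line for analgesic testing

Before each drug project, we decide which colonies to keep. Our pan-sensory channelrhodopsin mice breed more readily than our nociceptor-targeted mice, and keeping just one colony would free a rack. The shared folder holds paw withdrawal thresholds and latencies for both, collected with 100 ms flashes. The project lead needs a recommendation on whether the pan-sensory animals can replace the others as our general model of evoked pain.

Lines that withdraw alike to flashes can behave very differently when light rises slowly. The existing files therefore cannot establish that the colonies are interchangeable.

1. Test both lines with pulses and ramps in counterbalanced order, because sudden onset synchronizes afferents and can conceal differences.
2. Raise intensity linearly from zero over 15 s, stopping at withdrawal. Pilot a common peak giving roughly 1–2 s latencies in the quicker line, which leaves room for delays.
3. Clamp the source and fix the spot size, since hands wobble.
4. Collect seven or more ramps per animal to estimate spread, initially allowing at least two minutes for recovery.
5. Compare per-mouse medians and coefficients of variation (SD/mean). Erratic baseline responses could obscure a drug effect.
6. Report nonresponses and censor them at cutoff, since deletion makes a line look faster.
7. Film the paw to confirm illumination and score licking, because later withdrawal need not mean less pain. Run opsin-negative controls to exclude heating.

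Do not substitute one line for the other if either timing or consistency differs meaningfully. Support for ramps is still thin, so let your own animals decide.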